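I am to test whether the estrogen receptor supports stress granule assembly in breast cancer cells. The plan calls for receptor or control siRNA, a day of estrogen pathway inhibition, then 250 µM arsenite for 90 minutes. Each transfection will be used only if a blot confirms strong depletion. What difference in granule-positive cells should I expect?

Poor knockdown is the obvious worry, but the blot requirement covers that.

What bothers me is the single, forceful challenge, read late. When conditions let even a weakened system reach maximum output, weak and healthy finish level. A Borrelia mutant that colonises poorly can match its parent in immunodeficient mice until the inoculum is cut, probably because bacterial numbers approach a ceiling.

Arsenite is my inoculum and granule-positive cells are my burden. I expect little difference, and could wrongly write the receptor off.

In prostate cells, enzalutamide allows granules to form at about 20 µM arsenite, which does nothing alone. Androgen receptor knockdown lags at 30–60 minutes and catches up around 75. Above 100 µM the lag vanishes, probably overridden by general stress. Estrogen receptor knockdown can cause a similar delay, but I need my own numbers. I'll titrate 0–100 µM in control cells with and without inhibitor, take the lowest dose that gives clear granules only with inhibitor, and compare the siRNAs there at 30, 60 and 75 minutes.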